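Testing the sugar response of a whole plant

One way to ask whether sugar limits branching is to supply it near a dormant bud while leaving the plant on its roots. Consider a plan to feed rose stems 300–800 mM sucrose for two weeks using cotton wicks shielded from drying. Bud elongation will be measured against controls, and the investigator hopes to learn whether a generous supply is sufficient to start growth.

Solutions this strong should enter through a leaf's central stalk, or rachis. On a wick, even a shielded one, they lose water by evaporation and crystallize. This occurs from 300 mM in 'Radrazz' at about 18°C and 70% humidity, though the boundary may differ elsewhere. Crystals may or may not appreciably restrict supply, which leaves a motionless bud ambiguous.

Stand a 1.5 mL vessel beside the leaf at the node of interest. Take off the leaflets, sparing the lowest two, and immerse the cut rachis without delay. Maintain the liquid level, and after seven days cut back 0.5 cm and reimmerse. Give controls 300 mM mannitol through the rachis, recognizing that this won't balance every dose osmotically.

The route is workable, but greater delivery than by wick has not been demonstrated. To establish uptake, provide about 3% of the sucrose as ¹³C-sucrose and measure stem enrichment on the fourth and eighth days, relative to plants receiving water identically. Claims about import into buds require bud samples. Obtain this evidence before reporting that sugar had no effect.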